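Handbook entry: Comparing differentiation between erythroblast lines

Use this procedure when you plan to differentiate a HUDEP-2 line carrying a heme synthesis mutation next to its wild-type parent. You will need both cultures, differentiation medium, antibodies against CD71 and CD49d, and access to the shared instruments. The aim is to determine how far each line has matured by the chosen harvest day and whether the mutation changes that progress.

Never assign stage in these cultures from the two antibodies alone. At day 6, heme-deficient ALAS2 R170 mutant HUDEP-2 cells have lower CD71 and CD49d than wild type, normally a sign of greater maturity, but a smaller proportion look mature on slides. Other heme defects may or may not behave this way, so validate the markers for those lines.

1. Grow mutant and parent side by side, and divide each harvest between flow cytometry and slides. Both measurements must describe the same population.

2. Measure CD71 and CD49d with identical settings for both lines. Record the results as surface levels. A fall in CD49d does not independently confirm a fall in CD71, because one perturbation can move both.

3. Stain the slides with May-Grünwald-Giemsa, count cells at each erythroblast stage, and divide by the total scored. This is the essential addition, since it follows maturation without using the markers.

4. Give nuclear condensation the most weight when scoring. This is a precaution, as the color of the cytoplasm depends on hemoglobin, and cells short of it may look younger than they are.

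5. To check the markers in your line, sort mutant and parent through one narrow CD71/CD49d gate, apply a DNA stain, and compare nuclear size. Identical gates do not guarantee identical stages. A consistent size difference shows that the gate fails to match nuclear maturation, and those fractions should not be described as stage-matched.

6. Present the marker levels and the stage counts together, even when they conflict. Either one shown alone would hide the disagreement from the reader.

7. Name the measurement in every conclusion, using phrases such as "by morphology" or "by surface markers," so that readers can tell what supports it. Sign off the comparison once both sets of data are in the record.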